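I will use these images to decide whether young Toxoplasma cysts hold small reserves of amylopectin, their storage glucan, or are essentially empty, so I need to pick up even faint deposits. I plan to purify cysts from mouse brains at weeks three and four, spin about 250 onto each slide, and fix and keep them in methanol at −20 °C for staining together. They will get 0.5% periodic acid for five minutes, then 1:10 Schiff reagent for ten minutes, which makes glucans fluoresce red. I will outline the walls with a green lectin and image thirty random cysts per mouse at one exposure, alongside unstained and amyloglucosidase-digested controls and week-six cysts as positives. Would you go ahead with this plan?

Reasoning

A dark cyst has to mean that little glucan was there in life, so I need to follow a small deposit through the procedure. Would it survive methanol? Large glucans are insoluble in alcohol, which is reassuring during storage. But methanol strips membranes and precipitates proteins without crosslinking them, and the slides then pass through aqueous acid, Schiff reagent and washes. Large, semicrystalline granules should stay put. Small, loosely packed particles have more exposed surface and hydrate more readily, so they could escape from the opened cells. Those may be exactly the deposits young cysts contain.

Would the controls reveal that loss? Week-six cysts could stay bright because their granules are larger. Digestion identifies retained material as glucan, and unstained slides measure autofluorescence. All three could therefore behave perfectly while young cysts looked falsely empty. A crosslinked protein mesh should trap small particles better, which points towards paraformaldehyde.

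Would that fixative create a false signal, given that Schiff reagent detects aldehydes? It could raise background, but quenching and washing reduce this, and background would persist after amyloglucosidase digestion. The same comparison handles staining of other carbohydrates, while the lectin outline helps exclude the wall.

Are dilute Schiff reagent and thirty cysts enough? Fluorescence needs little dye, and dilution limits background, so I see no reason to change it. If a tenth of a mouse's cysts had visible deposits, the chance of missing them all would be about 4%. Sampling is reasonable, although no sample size recovers material that has washed away.

I would not commit all the cysts to methanol. Selective loss is only a moderately likely risk, but it would mimic one of the two answers being tested. Fix the main series in paraformaldehyde, quenched and with the same controls, and split the first week-three preparation between both fixatives to compare digestible signal. Call young cysts essentially empty only if the crosslinked ones also lack that signal.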